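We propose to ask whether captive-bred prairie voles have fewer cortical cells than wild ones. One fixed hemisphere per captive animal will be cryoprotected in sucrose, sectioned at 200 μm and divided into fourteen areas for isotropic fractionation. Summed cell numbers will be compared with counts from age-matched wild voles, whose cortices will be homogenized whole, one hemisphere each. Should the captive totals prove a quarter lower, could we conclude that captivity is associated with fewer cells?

Referee's comment. Shrinkage in sucrose is the familiar objection, but it changes density, and the applicants are comparing total numbers.

My concern is that one group is measured in fragments and the other in a single piece. Extensive subdivision gives material many opportunities to disappear in negligible amounts, which together may be far from negligible. When only one group undergoes it, a difference in recovery looks exactly like a difference between the groups.

Only the captive cortices face repeated slicing, trimming and transfer, so any such bias would favour the hypothesis. A deficit of a quarter could arise with no biological difference at all, and would not support the conclusion.

In mice, sectioning and microdissecting fixed cortex can by itself put the sum 25-30% below the intact count, with no washes or visible loss, probably through accumulated handling losses. Voles may well behave similarly, but the mouse correction of about 1.4 is too uncertain to decide an effect of this size.

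The applicants should count the opposite cortex of every captive vole whole, using the same outer boundaries and white matter rule throughout, and compare those totals with the wild ones. A real deficit should persist in that comparison. For the regional figures, they should divide each animal's intact total by its fourteen-area sum, multiply its areas by that factor before averaging, and report the factors and raw counts.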